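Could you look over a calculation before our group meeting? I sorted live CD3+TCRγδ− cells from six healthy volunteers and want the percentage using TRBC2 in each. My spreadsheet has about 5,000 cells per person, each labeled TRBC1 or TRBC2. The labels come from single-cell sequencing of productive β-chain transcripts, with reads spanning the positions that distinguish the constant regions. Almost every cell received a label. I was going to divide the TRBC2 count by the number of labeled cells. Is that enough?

Yes, go ahead with that division. TRBC2 counts become suspect when they rest on a weak antibody stain, which lets dim cells slip into the negative gate. SAM.2, for example, can score fewer cells than JX1.1, even after normalization to single positives. Your labels come from sequence, so antibody brightness plays no part in them.

1. Apply your normal filters for doublets and poor-quality cells.
2. For each volunteer, calculate 100 × TRBC2 cells / cells with an assigned productive β chain.
3. State how many cells were unassigned and how you handled any with two productive β chains.
4. Show all six percentages, treating the person as the replicate.

You need no correction factor or extra staining for these data. Should you later move to cytometry, particularly with patients, validate a combined TRBC1 and TRBC2 stain first. Experience with the clones varies from lab to lab, so you would check yours on healthy blood, looking for two separate clusters with very few cells negative for both.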